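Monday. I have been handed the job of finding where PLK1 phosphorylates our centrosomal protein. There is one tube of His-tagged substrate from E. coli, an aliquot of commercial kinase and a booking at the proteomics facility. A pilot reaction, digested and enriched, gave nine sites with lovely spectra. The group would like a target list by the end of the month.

First I need at least three substrate-plus-ATP reactions without PLK1, beside three with it, all from this tube and identically digested, enriched and measured. Bacterially made protein can show phosphosites with no kinase added, possibly half my list, and lovely spectra won't tell me which. Those sites come and go between runs, so one control could mislead me. I'll credit PLK1 only where peak areas rise reproducibly above the controls. Other labs' experience is mixed, so I have to check how much background this batch really has.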